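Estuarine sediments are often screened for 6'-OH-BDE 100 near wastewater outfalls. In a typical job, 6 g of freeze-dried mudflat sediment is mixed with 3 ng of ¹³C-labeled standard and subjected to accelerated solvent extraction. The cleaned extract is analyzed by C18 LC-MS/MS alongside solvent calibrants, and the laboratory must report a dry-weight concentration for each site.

Integrate two peaks per channel. Analyte and label both form an unidentified OH-pentaBDE eluting shortly before the parent. Because extraction enhances its formation, it resembles an interference, but excluding it sacrifices signal and apparent recovery.

Locate the pair in each run's labeled trace, as matrix moves retention times. Check both native positions, even when the parent is absent, requiring coelution and the confirmation transition. For calibrants and samples, divide the combined native parent and product areas by the combined labeled areas. Summing does not guarantee full correction, so report matrix spike recoveries.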